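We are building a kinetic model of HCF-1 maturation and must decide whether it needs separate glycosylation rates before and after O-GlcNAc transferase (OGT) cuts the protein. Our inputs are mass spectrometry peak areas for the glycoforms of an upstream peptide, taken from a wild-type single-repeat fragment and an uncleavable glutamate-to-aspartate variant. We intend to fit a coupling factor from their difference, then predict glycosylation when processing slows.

Glycoform abundance reflects enzyme availability as well as any effect of cutting. Replacing the glutamate prevents cutting but also tightens binding, probably trapping OGT. Your difference therefore combines two unknowns, and fitting it could invent coupling.

To separate them, prevent cutting without holding the enzyme. Disrupt docking by changing repeat threonines 17, 19, 21 and 22 to alanine, keeping the glutamate, and confirm by deleting the repeat. Independent upstream recruitment remains. If both constructs match wild-type precursor and product, omit the coupling factor. If both shift, exclude lost recruitment before fitting it.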